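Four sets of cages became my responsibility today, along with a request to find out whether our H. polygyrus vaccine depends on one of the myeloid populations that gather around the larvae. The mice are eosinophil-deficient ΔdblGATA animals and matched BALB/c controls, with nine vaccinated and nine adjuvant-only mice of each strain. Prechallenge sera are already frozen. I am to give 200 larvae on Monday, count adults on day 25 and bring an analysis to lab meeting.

Before accepting a single late harvest, I want to think about what these mice are missing. The case that would worry me is a monocyte or macrophage defect. Unvaccinated CCR2 knockouts can die with gut haemorrhage when larvae exit the wall on days 7–9, and clodronate can put even vaccinated mice at risk. That would call for a pilot, possibly early sampling, and a comparison that could withstand losing a group.

My mice lack eosinophils, and nobody is depleting their phagocytes. Those deaths have not been reported with eosinophil deficiency, so I'll keep the four groups and the day 25 harvest.

On Monday I'll check that the larvae are motile, keep the suspension mixed and alternate between groups as I dose. That should stop dosing order from looking like a strain difference. Our normal health checks and humane endpoints will apply, and I'll account for every animal as usual.

At harvest I'll have someone code the intestines before I count the luminal adults. I'll go over the wall as well, because vaccinated eosinophil-deficient mice can retain live worms there despite an empty lumen. Those counts will get their own column. I'll also take intestinal tissue to confirm that eosinophils are missing where it matters.

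For the analysis, I'll first make sure that both adjuvant groups are well infected. Then I'll work out 1 − (vaccinated mean / adjuvant mean) for each strain against its own controls. I'll fit a count model with strain, vaccination and their interaction, and show the individual mice with estimates and confidence intervals.

A smaller vaccine effect in the deficient strain would support a role for eosinophils. If both vaccinated groups empty the lumen, I'll conclude that luminal clearance can proceed without them, and use the wall counts to judge whether clearance was complete.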